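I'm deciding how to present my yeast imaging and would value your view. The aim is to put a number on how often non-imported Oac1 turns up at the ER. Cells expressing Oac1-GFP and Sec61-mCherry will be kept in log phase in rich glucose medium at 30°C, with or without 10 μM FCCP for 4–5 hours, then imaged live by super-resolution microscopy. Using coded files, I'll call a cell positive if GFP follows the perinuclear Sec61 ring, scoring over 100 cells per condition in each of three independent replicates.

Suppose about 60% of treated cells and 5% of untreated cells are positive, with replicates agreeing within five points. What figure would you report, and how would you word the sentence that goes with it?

Your score is a yes or no for each cell, so the number describes the share of cells with visible ER signal, and the sentence should make cells its subject. The perinuclear ring is a good criterion because mitochondria rarely mimic it, and a 55-point gap dwarfs your replicate spread.

I did wonder about FCCP, which disturbs cellular energy and other proton gradients as well as import. For that to mislead you, those effects would have to put Oac1 at the ER independently of its failed import. But Oac1 needs the membrane potential to enter the inner membrane, so blocked import is the direct consequence of this drug, and a carrier already inserted there has no ready route to the nuclear envelope. Newly made, non-imported protein is much the likeliest source. Naming the treatment in the sentence is enough.

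I'd show both percentages without subtracting the baseline, and skip the twelvefold ratio, which is sensitive to a few cells in the untreated count. Plot the three replicate values with their mean and standard deviation, taking n as three.

Report 60% against 5%, adding your standard deviations: "Oac1-GFP was detected at the perinuclear ER in 60% of cells after mitochondrial import was inhibited with FCCP (10 μM, 4–5 h), compared with 5% of untreated cells (means of three independent experiments, each with over 100 cells per condition, scored blind)."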